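Two dyes attached to the protein EF-Tu exchange more energy when the protein closes up. After freezing and thawing, even in glycerol, some molecules can give an abnormally high transfer signal and be counted as closed. The cause is unknown, and a never-frozen reference is needed to recognise the error.

Endosomes, the vesicles through which cells take things in, can be spread flat for watching viruses fuse. After storage at −80 °C, they may form membranes that bind particles but allow no fusion, possibly because the bilayer assembles incorrectly. The two cases share a pattern: material can outlast a standard temperature treatment without retaining its original behaviour.

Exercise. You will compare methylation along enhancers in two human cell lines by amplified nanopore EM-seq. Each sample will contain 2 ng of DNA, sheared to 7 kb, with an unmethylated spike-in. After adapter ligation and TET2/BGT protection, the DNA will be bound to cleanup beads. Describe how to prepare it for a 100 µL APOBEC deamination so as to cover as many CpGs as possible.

Solution. The strands must be separated, and the customary method exposes them to high temperature. Whenever handling is chosen by convention, ask which required property is easiest to lose, because it can go while everything else remains.

The endosomes had to fuse, and EF-Tu had to report its shape faithfully. This DNA has to stay continuous from one adapter to the other. Broken strands remain in the tube but yield no library, so enhancers would drop out of the comparison for lack of coverage. Freezing can be avoided altogether, whereas denaturation can only be made milder.

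The recipe has to be learned from experience. About 67% formamide at 80 °C outyields the standard 20% at 85 °C and appears to improve complexity, probably by leaving more long strands whole. Each percentage point of formamide lowers the melting temperature by roughly 0.6 °C, amply covering the cooler incubation. Elute in 6.6 µL, add 13.4 µL formamide, incubate at 80 °C for 10 minutes, and chill immediately. Bring to 100 µL with deamination reagents without purifying first, because APOBEC tolerates the final 13.4% formamide.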